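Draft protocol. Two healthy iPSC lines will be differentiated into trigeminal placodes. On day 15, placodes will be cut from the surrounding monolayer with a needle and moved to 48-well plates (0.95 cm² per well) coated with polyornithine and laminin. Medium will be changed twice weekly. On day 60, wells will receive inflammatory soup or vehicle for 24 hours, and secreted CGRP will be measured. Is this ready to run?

Comments. The needle step separates immature cells from the tissue they arose in. Such a step is easily taken for mere cleaning, but when adjacent cells help to maintain a developmental programme, removing them can redirect the cells that are kept.

The discarded monolayer appears to sustain peptidergic fate in these placodes, probably through a signal that is still unknown. Without it, RUNX1 rises and CGRP disappears. The draft would therefore give little CGRP to measure, and both lines might be written off as poor responders. Early staining would offer false reassurance, because CGRP appears at first with either fate.

To obtain soup-evoked release, the flat cells should travel with the placodes. Please revise as follows.

1. Coat the plates with Matrigel. Together with forskolin, it reduces the cell death seen on polyornithine and laminin.
2. On day 15, lift the whole culture with Accutase and gently make a single-cell suspension.
3. Resuspend in medium containing N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
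4. Seed 200,000 total cells/cm², or 190,000 per well, and mature the mixed culture to day 60.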